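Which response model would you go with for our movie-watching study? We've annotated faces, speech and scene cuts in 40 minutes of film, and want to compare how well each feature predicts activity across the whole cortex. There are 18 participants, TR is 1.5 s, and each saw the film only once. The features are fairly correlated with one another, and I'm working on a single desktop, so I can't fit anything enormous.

I'd use a linear encoding model with a few time delays per feature, fitted by ridge regression separately for each participant. You have about 1,600 volumes and only a few dozen predictors, so you can afford to let the response shape vary across cortex, and ridge keeps correlated predictors stable.

Bin the annotations to the TR, using the fraction of time containing faces or speech and the number of cuts. Standardize them and add copies delayed by one to eight TRs, covering 1.5 to 12 seconds. Include luminance, visual motion and audio loudness as baseline features, or speech will get credit for any sound and cuts for any visual change. Remove drift and head motion from both the data and the predictors.

Cross-validate over five contiguous eight-minute blocks, or by run, dropping about 15 seconds at the boundaries. Randomly held-out volumes would leak through autocorrelation. Choose the penalty within the training data, from around ten log-spaced values between 0.1 and 100,000.

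For the comparison, report each feature's held-out R squared when added alone to the baseline, and the loss when it is removed from the full model. The first shows what it can predict, and the second what it uniquely contributes. A small unique contribution may simply mean that two features rarely occur apart. Test the differences across your 18 participants with sign-flipping permutations, corrected across cortex.

Start with 400 parcels, which should take minutes in scikit-learn, then move to fsaverage5 vertices if you want detail. A canonical HRF model is a good quick check and may win if a feature is rare. Banded ridge, available in himalaya, becomes worthwhile if you add feature sets of very different sizes.

Without repeat viewings you can't get a within-person noise ceiling, but correlating each person with the average of the other 17 gives a useful benchmark for how much stimulus-driven signal each region holds.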